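What a test reads may outlast the thing being tested. I take that from today's reading on coral algae. Formalin kills them, yet those fixed alive reportedly go on excluding a blue dye, while those that died earlier stain. The reason is unknown, but evidently killing a cell and abolishing its readout are separate events.

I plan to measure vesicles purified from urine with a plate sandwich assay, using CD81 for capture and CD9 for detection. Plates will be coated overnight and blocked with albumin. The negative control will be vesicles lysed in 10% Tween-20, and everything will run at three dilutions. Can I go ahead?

My control treats destruction and disappearance as one event, and they can come apart whenever the readout depends on less than the whole object. The detergent is my formalin, and two proteins sharing a shred of membrane are my dye exclusion. If those shreds persist, the control will read high and I'll blame good antibodies.

On digital beads, the CD81/CD63 signal from plasma vesicles can actually climb with Tween-20, nearly tripling at 15%, probably through fragmentation. Around 20 minutes of sonication takes it almost to background. My plate sums signal instead of counting objects, and my vesicles and markers differ, so I can only suspect that the detergent will fail.

I'll run a pilot first, comparing the Tween-20 aliquot with chilled, detergent-free aliquots sonicated for 0, 5, 10, 20 and 30 minutes, at equal input with matched blanks. If sonication levels off near the blank, the shortest such time becomes my control.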